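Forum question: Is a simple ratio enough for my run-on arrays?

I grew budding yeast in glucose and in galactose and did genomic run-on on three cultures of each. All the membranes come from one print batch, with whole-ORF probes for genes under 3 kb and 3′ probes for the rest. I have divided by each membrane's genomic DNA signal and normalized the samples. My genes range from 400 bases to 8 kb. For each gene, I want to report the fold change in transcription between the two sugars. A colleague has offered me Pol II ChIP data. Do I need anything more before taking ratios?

Best answer: You can go ahead with the ratios. For each gene, average the normalized log2 values within each sugar and calculate log2 fold change = galactose mean − glucose mean. Use the replicates to estimate uncertainty, and flag spots close to background as you normally would.

The ChIP data would matter if you wanted to say that one gene is transcribed faster than another. Even after division by genomic DNA, yeast run-on signal drops with ORF length more steeply than Pol II occupancy does, so short genes rank too high. For that question, you would fit curves of standardized log signal against length for both assays, within each probe design, and subtract their difference from the run-on scores.

Your comparison, however, is between a gene and itself. An 8 kb gene has the same length and the same probe in both sugars, so a constant bias multiplies the numerator and denominator equally and cancels. Neither your wide range of lengths nor your two probe types calls for an extra correction to these fold changes.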